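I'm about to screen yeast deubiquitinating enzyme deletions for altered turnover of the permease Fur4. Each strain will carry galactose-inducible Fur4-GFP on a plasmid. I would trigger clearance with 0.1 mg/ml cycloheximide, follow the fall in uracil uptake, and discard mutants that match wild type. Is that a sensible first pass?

Screen without cycloheximide: shut off the promoter with glucose, add 40 µg/ml uracil, and image clearance. Cells lacking Ubp2 keep surface Fur4-GFP longer with uracil, yet lose uptake normally with cycloheximide, so you would discard them.

Contrary to the usual assumption, your dose also prevents detectable Fur4-GFP recycling in starved, refed *vps37Δ* cells. The cause remains obscure, and unstarved deletions might behave differently. Follow up hits by comparing return after shutoff, starvation and refeeding with and without the drug, treating no return in either as inconclusive. Never discard a strain on normal cycloheximide clearance alone.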